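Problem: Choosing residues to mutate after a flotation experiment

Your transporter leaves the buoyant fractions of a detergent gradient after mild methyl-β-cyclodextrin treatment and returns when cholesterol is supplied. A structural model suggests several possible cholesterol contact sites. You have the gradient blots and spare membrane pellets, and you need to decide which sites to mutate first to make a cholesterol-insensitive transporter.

Find out which lipids were removed before ordering mutants. Cyclodextrin can displace proteins while lowering phosphatidylcholine and sphingolipids and leaving bulk cholesterol steady. Add-back may merely compensate, so your mutants could address the wrong lipid. This varies among laboratories, so test your own membranes.

Quantify all three classes per milligram of protein in replicated, detergent-free vehicle, treated, add-back and recovery samples. Each loss equals 1 − treated/vehicle. Pursue cholesterol if it alone falls and recovers with flotation. Otherwise, first see whether reducing cholesterol synthesis moves the transporter. Neither outcome proves direct binding.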